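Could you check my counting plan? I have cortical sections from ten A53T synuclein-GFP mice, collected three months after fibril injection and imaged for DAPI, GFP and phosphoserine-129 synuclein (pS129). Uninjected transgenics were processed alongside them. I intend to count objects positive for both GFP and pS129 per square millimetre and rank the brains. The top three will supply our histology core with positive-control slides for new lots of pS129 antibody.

Go ahead with the double-positive count. Requiring pS129 causes trouble when estimating cell death, because the few inclusions without it often occupy dying cells. You are choosing tissue to test pS129 antibodies, so phosphorylated inclusions are exactly the population you need, whichever cells contain them.

Set both channel thresholds on the uninjected animals, sample matching cortical levels with fixed microscope settings, and divide each brain's double-positive total by the area examined. Then give the core neighbouring sections from the three richest brains, with uninjected tissue for comparison.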